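Hang something on a molecule, and you may change what it touches. Take a probe that crosslinks to whichever RNA a drug binds. With a capture tag already installed, it hauls in so much unrelated RNA that the real target can be missed, probably because the tag or linker is slightly sticky. So chemists use a tiny handle and arrange capture afterwards.

Now carry that into cell biology.

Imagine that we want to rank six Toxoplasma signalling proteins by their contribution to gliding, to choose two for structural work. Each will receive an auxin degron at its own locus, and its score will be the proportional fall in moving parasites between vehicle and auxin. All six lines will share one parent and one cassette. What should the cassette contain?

Notice that one attachment goes onto six different surfaces. It may obstruct some and spare others, so uniformity doesn't buy fairness. A fluorescent protein would be our preinstalled capture tag, handy for recovery, but shrinking the contrast we need. An important protein, already crippled in vehicle, could rank last.

That is the hazard of a fluorescent degron: probably through its size, it can cancel the gliding response while depletion and other phenotypes still work. Unlike the chemists, we can't postpone attachment, so we move selection elsewhere. Fuse only a linker, minimal degron and HA. Use an independently expressed drug marker, genotype, and follow depletion by immunoblot. Rank a line only after its vehicle value matches the parent's across three biological replicates.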